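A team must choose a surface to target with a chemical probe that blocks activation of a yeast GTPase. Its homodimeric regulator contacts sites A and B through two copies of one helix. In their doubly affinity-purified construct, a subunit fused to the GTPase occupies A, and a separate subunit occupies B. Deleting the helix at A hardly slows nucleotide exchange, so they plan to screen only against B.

**Does the result justify abandoning A?**

It does not yet. That contact may hold the complex together. Removing it could release normal subunits, whose homodimers may restore exchange and hide the better target.

**What should precede the screen?**

Examine wild type and both single deletions, plus the double, by size exclusion with multiangle light scattering under exchange conditions. Purification cannot guarantee lasting integrity.

**Which results should guide the choice?**

Use only constructs remaining one species of the correct mass. An intact, active B deletion would show that A suffices, undermining the planned screen.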